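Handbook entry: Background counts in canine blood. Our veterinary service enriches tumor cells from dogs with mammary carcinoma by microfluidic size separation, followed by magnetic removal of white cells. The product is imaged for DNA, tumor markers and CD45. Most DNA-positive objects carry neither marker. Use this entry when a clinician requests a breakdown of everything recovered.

The usual response is to order more lineage antibodies, but these cannot identify nuclei that have lost their cytoplasm and cell membrane. Such bare nuclei escape depletion and may greatly outnumber erythroblasts.

1. Add fluorescent concanavalin A, because it binds nuclear envelope glycans and gives bare nuclei a positive signal.
2. Set its threshold using intact canine cells and isolated nuclei, because cell surfaces also bind it. Stain before fixation and check that the separation persists.
3. Include dog-validated leukocyte, erythroid and megakaryocyte markers, since human CD45/CD16, glycophorin A and CD41 reagents may not cross-react.
4. Exclude tumor-marker-positive objects, then score lectin-only objects as bare nuclei. Confirm absent cytoplasm in brightfield.
5. Assign other single-positive objects to their lineages, leaving remaining patterns unclassified. Disregard CD41 dots, which are attached platelets.
6. Divide each count by input milliliters and by total background, so that samples can be compared.

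In human preparations, these classes can cover over 90% of background. That evidence is limited and may not transfer, so run healthy dog blood alongside.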